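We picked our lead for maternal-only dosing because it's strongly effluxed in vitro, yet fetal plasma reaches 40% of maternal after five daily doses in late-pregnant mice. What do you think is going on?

My best bet is that passive permeability is outrunning placental efflux. P-gp lowers fetal exposure but rarely abolishes it, so 40% is plausible even for a good substrate. In order, I'd consider:

1. Efflux is working but insufficient. Check permeability with the transporter inhibited, and favour less permeable analogues if it's high, watching for the bypass below.
2. Timing inflates the ratio. Fetal levels can fall more slowly than maternal levels or accumulate, so compare AUCs.
3. Your lead bypasses P-gp. In mice, unlike humans, the pump sits between two syncytial layers joined by gap junctions, which may let poorly permeable molecules narrower than roughly 1.4 nm slip past.
4. Your dose saturates efflux. Compare unbound maternal Cmax with the concentration dependence in vitro, and lower or split the dose.
5. Mouse P-gp handles it poorly. If you screened against human MDR1, repeat with mouse Abcb1a and Abcb1b.

The quickest test is a single dose at E17.5, with or without elacridar (about 10 mg/kg IV, 30 minutes earlier), plus a fivefold lower dose arm. Sample near peak and at two later times, starting with three dams per point and using maternal brain to confirm inhibition.

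A higher ratio with elacridar means efflux is contributing, while a lower ratio at low dose suggests saturation. A large rise in brain with little fetal change would fit bypass. A single-dose ratio well below 40% at matched time and gestational age suggests accumulation.

Measure binding in both plasmas too, because fetal plasma often binds less and 40% could understate free exposure. If that exposure is pharmacologically active, rank your backups on unbound fetal-to-maternal AUC.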